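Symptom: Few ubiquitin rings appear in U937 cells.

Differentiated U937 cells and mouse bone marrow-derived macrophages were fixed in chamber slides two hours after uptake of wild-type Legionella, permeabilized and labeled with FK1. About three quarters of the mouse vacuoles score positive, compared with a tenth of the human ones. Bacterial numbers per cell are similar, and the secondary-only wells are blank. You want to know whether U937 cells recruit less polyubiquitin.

Check detection first. Both hosts normally give roughly 55–80% positives when intact, but cytosolic polyubiquitin can hide rings, and secondary-only wells miss that background. Reports of this in U937 are mixed, so test your own culture.

Compare wild type with dotA in each host, viewing the cytosol at identical, unsaturated settings. If the strains separate clearly, score intact cells.

If bright cytosol hides the positive control, record recruitment as not reliably assessable and isolate vacuoles from both hosts:

1. Break cells gently, monitoring by microscopy, in cold, isotonic, detergent-free buffer containing protease inhibitors and N-ethylmaleimide.
2. Remove nuclei and unbroken cells at low speed.
3. Spin the postnuclear supernatant onto coated coverslips, then fix and stain.
4. Score at least 100 membrane-marker-positive vacuoles per replicate against a dotA threshold.
5. Confirm that the mouse score is preserved and dotA remains negative.

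Converging scores suggest masking. If the difference persists, investigate timing, membrane damage, ubiquitination and selective vacuole loss.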